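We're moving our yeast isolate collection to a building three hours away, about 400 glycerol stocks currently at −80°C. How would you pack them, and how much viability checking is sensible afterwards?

Move them on dry ice and spot-check about 10% afterwards. Yeast stocks travel well if they stay frozen.

1. Have the destination freezer stable at −80°C, and update your inventory.
2. Bag the closed cryoboxes with absorbent material and surround them with about 10 kg of dry ice in a vented, insulated shipper.
3. Check transport rules, since pathogenic isolates usually require UN3373 packaging. Carry dry ice outside the passenger compartment.
4. Send duplicates of irreplaceable strains separately.
5. On arrival, scrape about 40 stocks onto YPD without thawing them, sampling every box and favouring old or fragile strains. Incubate at 30°C for two to three days.

If any grow poorly or a box has thawed, check that whole box and make fresh stocks.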